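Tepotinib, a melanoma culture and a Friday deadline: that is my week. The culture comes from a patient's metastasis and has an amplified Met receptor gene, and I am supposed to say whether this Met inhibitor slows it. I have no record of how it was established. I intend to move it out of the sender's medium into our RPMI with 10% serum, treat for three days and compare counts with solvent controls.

A quick verdict of "resistant" could be wrong, because cells that aren't dividing give the drug no growth to block. In one line from a recurrent mouse mammary tumor, Met-amplified cells need the receptor's ligand, hepatocyte growth factor (HGF), to multiply, and serum doesn't replace it. Labs have had differing results, so I need the answer for this melanoma.

I'll wash the cells, seed replicates and record a starting count. Solvent and tepotinib each get wells with and without 250 ng/mL HGF. On day three, log2(final count/starting count) gives doublings. The solvent wells tell me whether HGF is needed, and each drug group gets compared with solvent in its own medium. If neither control grows, I fix the culture first.

My benchmate asks, "Does anyone know why all those receptors would still need ligand?"

That's unsettled. The mouse line might have inherited the need from its tumor or picked it up while being derived in HGF. My decision is the same regardless: if the melanoma needs HGF, I'll maintain it and score tepotinib with HGF present.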